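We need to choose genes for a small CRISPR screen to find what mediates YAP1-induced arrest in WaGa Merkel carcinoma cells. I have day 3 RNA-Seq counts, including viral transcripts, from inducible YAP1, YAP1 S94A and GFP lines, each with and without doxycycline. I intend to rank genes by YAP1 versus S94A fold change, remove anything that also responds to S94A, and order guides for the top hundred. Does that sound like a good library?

Rebuild the ranking before you order. Although S94A cannot bind TEAD, it can still change expression. In virus-positive Merkel cells it can increase T antigen, which wild-type YAP1 roughly halves. Your ranking would overrate a transcript that behaves this way, and your filter would then delete it. You could lose T antigen itself, whose decline explains part of the arrest.

1. Estimate the log2 induction response of every gene in each line.
2. Subtract the GFP response from the YAP1 response and, separately, from the S94A response. Use two-sided tests.
3. Call hits in each comparison at, for example, twofold and adjusted P ≤ 0.05.
4. Exclude YAP1 hits only when S94A shifts them in the same direction. Keep and flag those that go opposite ways.
5. Rank the remainder by the YAP1 effect relative to GFP. Induced genes suit a knockout screen for escape from arrest, whereas repressed candidates need restoring.

Support for the mutant's opposite effect is limited to very few lines, so inspect your own viral counts and confirm them by western blot.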